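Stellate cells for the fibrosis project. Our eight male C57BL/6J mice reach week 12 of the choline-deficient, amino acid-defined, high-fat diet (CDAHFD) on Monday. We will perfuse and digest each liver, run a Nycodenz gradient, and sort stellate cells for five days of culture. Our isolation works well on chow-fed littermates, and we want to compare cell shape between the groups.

1. Add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to every buffer from digestion onward. These livers probably already contain gut bacteria, so clean technique alone can leave every preparation contaminated.
2. Keep antibiotics in the medium and inspect daily, because bacteria may survive. Treat littermates identically, since effects on the cultures are uncertain.
3. Gently sort the fragile, green-autofluorescent cells separately from the blue-only cells. They are rich in droplets yet appear to be stellate cells, so expecting only droplet loss would mislead you. Co-stain for desmin, CD45 and F4/80 to check for macrophages.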